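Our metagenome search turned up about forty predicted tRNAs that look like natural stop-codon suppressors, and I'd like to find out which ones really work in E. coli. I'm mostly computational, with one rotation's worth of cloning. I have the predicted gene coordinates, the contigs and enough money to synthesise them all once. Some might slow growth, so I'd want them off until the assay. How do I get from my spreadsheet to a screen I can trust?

Have them synthesised as sequence-verified clones in one low-copy arabinose-inducible vector, then test each against stop-containing sfGFP on a compatible plasmid.

- Check strand, boundaries and anticodons with tRNAscan-SE, setting aside selenocysteine and pyrrolysine tRNAs, which need extra machinery.
- Remove introns, complete missing 3′ ends and give all the same E. coli tRNA flanks. Avoid transcribed operators, which can stay attached and inactivate a tRNA. Pilot this design with supD before spending the budget. If the flanks fail, try a hammerhead ribozyme cutting immediately before the tRNA, with its 5′ arm complementary to each tRNA's first bases.
- Use suppressor-free MG1655, with 0.2% glucose for repression.
- Wash three colonies' cultures into glycerol medium with and without 0.2% arabinose, and follow OD and fluorescence overnight.
- Include supD, stop-free GFP, mismatched stops and empty vector for each reporter, since opal is naturally leaky.

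Retransform hits and identify the inserted amino acid by mass spectrometry. Negatives may simply need their native synthetase.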